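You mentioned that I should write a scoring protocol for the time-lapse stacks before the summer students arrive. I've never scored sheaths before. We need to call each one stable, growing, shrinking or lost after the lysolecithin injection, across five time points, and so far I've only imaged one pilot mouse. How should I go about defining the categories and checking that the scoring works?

Define the categories by measured length change, with the cutoff set by your own measurement error. One pilot mouse is enough for a draft.

1. Choose sheaths at baseline, ideally before injection, with both ends visible. Give each an ID before viewing later images, so you don't favor survivors.

2. Trace about 30 in 3D with Fiji's SNT, then retrace them blind several days later, preferably on repeat stacks. Set the cutoff at about twice the standard deviation of the differences. A standard deviation of 2 µm, for example, gives a 4 µm cutoff.

3. Call a sheath growing or shrinking when its change exceeds that cutoff, and stable otherwise. Score each interval and the overall change from baseline, which catches slow trends. Keep the raw lengths so you can reclassify later.

4. Call it lost only when it is absent at two consecutive sessions while nearby landmarks remain visible. Mark disappearance at the last session as provisional, and flag later reappearance as possible remyelination.

5. Add an unscorable category, because swelling and debris after lysolecithin can hide sheaths. Record blebbing and fragmentation separately, and specify how to measure pieces. I would record both summed length and the distance between the outer tips, checking gaps at raised contrast.

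6. Make a picture guide with clear and borderline examples, then have a colleague score about 50 other sheaths using only the protocol. Aim for a Cohen's kappa of at least 0.7, and rewrite the rules wherever you disagree.

7. Score a region far from the lesion, or a saline-injected mouse. Nearly all mature sheaths should be stable, so frequent changes suggest your cutoff is too tight.

Test the rules on your next mouse before freezing them. Have the students pass your reference set, hide treatment labels and give them 20% of the stacks in common to catch drift. Split each treatment group between students, so scorer differences cannot masquerade as an effect.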